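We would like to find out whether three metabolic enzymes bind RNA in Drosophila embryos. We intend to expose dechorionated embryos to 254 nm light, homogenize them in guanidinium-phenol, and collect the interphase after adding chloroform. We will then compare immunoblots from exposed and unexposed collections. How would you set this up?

Purify the complexes with lithium chloride and require an RNase-dependent gel shift for each enzyme. In HeLa cells, some protein increases with UV despite having no detectable RNA attached. That isn't established for embryos, but you should check for it before trusting enrichment.

Emulsify 200 µL of interphase suspension in guanidinium-phenol with about 7% chloroform. Overlay four parts of 3.75 M lithium chloride in 50% isopropanol. Invert slowly and rest for a minute, at least four times, since rushing can cost half the RNA. Vortex, spin for five minutes at 14,000 × g, and wash with 95% methanol. Deplete DNA and reprecipitate.

Incubate matched aliquots with and without RNase for two hours at 37 °C. Blot alongside input and unexposed material, looking for a normal-mass band that digestion clearly strengthens only after UV.

Is success guaranteed? No. The procedure may need adjusting for embryos, and gels can overlook true binders. Check that a known fly binder responds and β-tubulin doesn't. Then report the enzymes that shift, and hold the others as unproven pending an independent in-cell assay.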